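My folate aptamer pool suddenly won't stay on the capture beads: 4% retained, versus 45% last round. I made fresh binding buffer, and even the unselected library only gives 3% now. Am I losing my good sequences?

Probably not. The unselected library fails too, so this points to the capture step, and the fresh buffer is the prime suspect. Keep the flow-through and washes, since your sequences should be there and can be ethanol precipitated with glycogen. Pause the selection, because amplifying that 4% could bottleneck the pool.

Remake the buffer, checking for omitted salt or magnesium, a dilution error, excess EDTA or the wrong pH. Low ionic strength readily destabilizes a short capture duplex. Use clean stocks and glassware so that no folate gets in.

Then test small amounts of unselected library in the suspect buffer and the remade one, plus the old batch if any remains. If retention returns, you have your answer.

If all fail, try a fresh aliquot of biotinylated capture oligo and fresh beads, separately, to see which has gone off. Check that excess oligo isn't saturating the streptavidin, and that annealing was as usual, typically five minutes at 65 °C followed by slow cooling. Run the flow-through on a denaturing gel as well, because a smear would mean nuclease contamination, possibly from the new buffer.

Once the library binds normally, repeat the round with the recovered pool if it's intact, or regenerate it from last round's PCR product. Saving half of each round's DNA makes mishaps like this cheap.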